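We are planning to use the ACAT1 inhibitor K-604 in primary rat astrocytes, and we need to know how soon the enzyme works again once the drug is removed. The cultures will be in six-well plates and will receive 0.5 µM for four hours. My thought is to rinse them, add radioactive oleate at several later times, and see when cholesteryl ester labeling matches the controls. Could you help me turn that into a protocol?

I would start by measuring activity in lysates reconstituted into mixed micelles with excess cholesterol. In N9 microglia, SH-SY5Y and CHO cells, removing K-604 drives intact-cell esterification well above vehicle, so the moment when labeling matches the controls is no guide to enzyme recovery. Extra cholesterol near the enzyme is the likely reason, though that is unproven. In micelles, N9 activity just comes back to vehicle after about an hour of washout. Neither the overshoot nor that timing is established for primary astrocytes, so your protocol needs an initial check and its own time course.

1. Treat cultures with K-604 or vehicle for four hours. On the first run, take unwashed wells through steps 3 to 6 and confirm that the treated lysate is inhibited. Inhibition survives the detergent and dilution in N9 lysates, and it must do so in yours for the assay to time recovery.
2. For the time course, harvest one set before washout. Wash all remaining treated and vehicle wells identically, and harvest after 30, 60 and 120 minutes in drug-free medium.
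3. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
4. Mix 10 µL of lysate with 100 µL of micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Save some lysate for a protein assay.
5. Add radiolabeled oleoyl-CoA and incubate for ten minutes at 37°C.
6. Extract with chloroform:methanol (2:1), run the lipids on TLC and count the cholesteryl ester band. Calculate activity per milligram of protein, and express it as a percentage of the vehicle sample harvested at the same time.

Take the time at which that percentage levels off near 100 as your astrocytes' recovery time, adding later harvests if it is still climbing at two hours.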